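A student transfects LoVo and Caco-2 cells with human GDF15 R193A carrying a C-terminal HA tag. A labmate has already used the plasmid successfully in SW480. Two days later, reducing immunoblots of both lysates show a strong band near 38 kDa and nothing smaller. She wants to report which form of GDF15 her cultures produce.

Question 1. Can she conclude that both cultures make only precursor?

She cannot. Colorectal lysates contain almost exclusively precursor even when GDF15 is wild type, so her blot would look the same whether or not the mutation worked. The labmate's experience does not settle it either, because lines differ in their proteases. R193A holds up in SW480, yet Caco-2 still releases a mature-sized product. She needs a separate validation for each host.

Question 2. What should she predict and measure?

She should search the full precursor, including the mature region, for two arginines separated by two residues, bearing in mind that folding may bury some matches. For each possible product, she should multiply its length by 0.11 kDa, add tags and glycans, and check that HA remains attached. Cutting at the motif at residues 209–212 would leave a chain only 16 residues shorter than normal mature GDF15, an easily missed difference of under 2 kDa.

She should then put empty vector, wild type and R193A into LoVo, Caco-2 and SW480 and probe reduced conditioned medium for HA, which excludes endogenous protein. Precursor runs at about 35–40 kDa and mature protein at about 12–15 kDa. These sizes do not apply to unreduced dimers. Within each line, she should compare mature / (mature + precursor) for mutant and wild type, noting that precursor trapped in matrix can raise the value.

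Question 3. What follows if the mutant gives a small band?

She should test a convertase inhibitor and a metalloproteinase inhibitor in separate cultures. The band alone identifies neither enzyme nor site, and the role of residues 209–212 remains untested. She can examine it with a double mutant, provided that it is still secreted, or by determining the product's N-terminus. Before assigning any phenotype to precursor alone, she must find a line or construct that leaves negligible mature protein.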